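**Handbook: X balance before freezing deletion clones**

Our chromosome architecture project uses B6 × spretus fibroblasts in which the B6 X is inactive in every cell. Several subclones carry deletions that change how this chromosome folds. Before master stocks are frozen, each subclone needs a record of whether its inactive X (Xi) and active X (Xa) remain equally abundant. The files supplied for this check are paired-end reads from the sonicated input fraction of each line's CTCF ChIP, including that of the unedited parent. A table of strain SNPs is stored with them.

1. **Use all good, allele-informative input fragments as coverage.** Restricting the count to interchromosomal pairs is needed with Hi-C, where contacts within a chromosome can inflate the Xi by an amount that varies between clones. ChIP input involves no proximity ligation, so it has no contact pairs to cause that inflation. Its few interchromosomal pairs are mostly chimeras or mapping errors.

2. **Remove duplicates and alignments with mapping quality below 30.** Amplified copies add no information, and ambiguous reads may be credited to the wrong chromosome.

3. **Assign each fragment to B6 or spretus and total the counts by chromosome.** Both mates come from one continuous piece of DNA, so a SNP in either identifies it. Count it once, and drop it if the mates disagree.

4. **Plot B6/spretus for every autosome and set aside obvious outliers.** Fibroblasts gain and lose chromosomes in culture, and an unbalanced autosome would shift the baseline. The parent needs this inspection as well.

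5. **Divide the X ratio by the pooled ratio of the remaining autosomes.** Xi/Xa = (B6 X / spretus X) / (B6 autosomal total / spretus autosomal total). This corrects the general mapping advantage of the reference strain.

6. **Compare the result with autosomal ratios scaled by the same denominator.** Their scatter shows how far a balanced chromosome can stray from 1. Values near 2, 0.5 and 0 indicate Xi gain, Xa gain and Xi loss, respectively. Intermediate values beyond the scatter suggest a mixed culture.

7. **Record lines within the scatter as balanced, and hold the others for X-paint FISH.** Microscopy also supplies absolute counts when these are required, since 1:1 and 2:2 give the same ratio. Use Xist RNA FISH if the stock record must confirm inactivation, which DNA coverage does not measure.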